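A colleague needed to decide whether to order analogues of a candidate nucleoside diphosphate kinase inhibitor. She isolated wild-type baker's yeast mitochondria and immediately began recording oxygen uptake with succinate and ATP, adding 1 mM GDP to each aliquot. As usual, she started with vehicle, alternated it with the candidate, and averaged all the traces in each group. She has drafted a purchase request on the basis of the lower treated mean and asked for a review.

Most reviewers would check that she alternated treatments, then approve. However, GDP can stimulate a fresh preparation about 2.3-fold initially and only about 1.25-fold for hours thereafter. No ordering cancels that single large response, which could explain her higher control mean. Hold the purchase. She should report trace one separately and compare baseline-subtracted responses only after two consecutive vehicle runs agree, with balanced ordering and a closing vehicle check. If her records cannot establish that plateau, she should repeat the assay. Evidence for the pattern comes from one laboratory, so her own controls must confirm it.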